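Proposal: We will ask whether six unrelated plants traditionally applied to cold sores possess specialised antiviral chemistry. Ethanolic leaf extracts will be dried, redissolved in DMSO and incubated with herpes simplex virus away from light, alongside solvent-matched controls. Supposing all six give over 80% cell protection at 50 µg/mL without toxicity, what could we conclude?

Review: A solvent effect would be the first worry, but the matched controls address it. The harder issue is that similar preparations from unrelated sources would be giving the same answer. Such agreement can arise from one highly active substance present in traces in them all.

Green leaves extracted in alcohol usually yield some pheophorbide A, formed from chlorophyll. You could conclude that the extracts protect, but claiming specialised chemistry might credit these plants with something an ordinary weed also does.

A few tens of ng/mL of this pigment can explain such protection entirely, even with light excluded during incubation. The record across laboratories is uneven, so please test it locally. Quantify it by HPLC at 650 nm against authentic material, and establish the pure compound's curve in three independent runs of your assay. Compare each extract with the protection predicted from its pigment content, diluting if that prediction saturates. Prioritise plants with a significant surplus, and describe it as unexplained activity, since tannins or other chlorophyll derivatives could still be responsible.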